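Living cells do not wait for an experiment to begin, and what they do in response to preparation can be written down as their character. Two examples from my reading make this clear.

Primary blood vessel cells express introduced plasmids poorly, and extra DNA helps only erratically. They probably recognise the DNA as foreign and suppress it, so the act of delivery makes them look less capable than they are.

Immortalized APOE3 astrocytes, rinsed into serum-free saline for imaging, develop calcium peaks as large as those of APOE4 cells, probably through loss of lipoproteins. It takes only minutes, and makes two different genotypes look alike.

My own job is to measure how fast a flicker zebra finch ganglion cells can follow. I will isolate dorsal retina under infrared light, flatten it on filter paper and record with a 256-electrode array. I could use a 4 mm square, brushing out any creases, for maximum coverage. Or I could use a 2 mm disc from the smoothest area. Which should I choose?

My cuts and creases line up with the plasmid and the rinse. What bird retina can do in return is spreading depression, a depolarising wave that carries a local injury's effects across the piece. Weakened responses could make the finch's flicker limit look too low. The astrocytes recover when serum is returned, but I cannot undo a cut, so I must choose well beforehand.

I will take the disc. In chicks, corners tend to trigger waves; that is an observation from practice, and extending it to finches is plausible but unproven. I will round the outline by hand, since a punch might crush the rim, and use only tissue that has never folded, even if that leaves less than 2 mm. To test the suspicion, I will also pilot a few uncreased squares. If it is right, discs should show milky fronts less often and hold steadier flash responses.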